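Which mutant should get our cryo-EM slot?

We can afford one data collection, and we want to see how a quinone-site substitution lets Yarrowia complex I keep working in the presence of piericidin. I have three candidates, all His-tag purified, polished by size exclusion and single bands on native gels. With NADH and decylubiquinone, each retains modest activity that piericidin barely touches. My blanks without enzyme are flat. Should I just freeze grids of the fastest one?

Repeat the assay with deamino-NADH (dNADH) before you choose. Your fastest candidate may simply contain the most NDH2.

This alternative NADH dehydrogenase can accompany Yarrowia complex I through both of your columns. It reduces decylubiquinone and is insensitive to piericidin, so an inactive mutant carrying some would behave just as you describe. Native gels can look homogeneous despite it, and your blanks omit it along with the sample. Complex I accepts dNADH, whereas NDH2 hardly uses it.

Here is what I would do with all three candidates and wild type.

1. Run SDS-PAGE and look for an additional band around 60 kDa. Mass spectrometry can identify it.
2. Warm the assay buffer to 32 °C. It contains 20 mM Tris-HCl at pH 7.5, 250 mM sucrose, and 0.15% each of asolectin and CHAPS.
3. Add protein to 0.5 µg/mL and decylubiquinone to 200 µM. Give half the wells 1 µM piericidin A.
4. Start one set with 200 µM dNADH and a duplicate set with NADH.
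5. Take the linear slope of A340 minus A380 per minute. Divide its magnitude by 4.81 mM⁻¹ cm⁻¹, the path length in cm and the protein concentration in mg/mL to get µmol/min/mg.

Your baseline is wild type with dNADH and piericidin. It could be around 0.5 µmol/min/mg, but measure it yourself. A candidate that sits there with or without inhibitor has no detectable activity, and its extra insensitive NADH rate points to NDH2. Don't divide that baseline reading by complex I content, because low content would inflate it into apparent turnover.

A candidate earns the slot if its dNADH rate with piericidin clearly exceeds the baseline and an inhibitor titration confirms resistance.

You can't rescue the existing numbers by arithmetic. Carryover differs from prep to prep, and subtracting the insensitive rate would remove the very resistance you want to study.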